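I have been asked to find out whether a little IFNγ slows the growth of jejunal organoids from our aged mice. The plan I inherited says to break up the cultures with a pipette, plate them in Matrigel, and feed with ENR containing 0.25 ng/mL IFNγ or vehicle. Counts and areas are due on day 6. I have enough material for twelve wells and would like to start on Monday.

A day 6 count arises from two events: a torn fragment survives, and then it grows. This plan puts IFNγ on freshly injured tissue, when even 0.25 ng/mL reduces establishment. I could mistake that loss for slower growth. Vehicle wells won't correct it, because it takes injury and cytokine together.

So Monday's first feed must be cytokine-free ENR in every well. After 90 minutes of recovery, this dose no longer lowers counts. I'll allow 24 hours for margin, count established organoids on Tuesday, and then add IFNγ or vehicle. I'll refresh on Thursday and return to plain ENR on Saturday, since five days of exposure can deplete Lgr5-positive stem cells. Four days is a working choice, with no guarantee of safety. On Sunday I'll read number for survival and area for growth.

The timing evidence comes from one laboratory, so I'll use half my wells for immediate IFNγ and vehicle arms, and divide viable organoids by fragments seeded. Loss confined to immediate dosing would indicate injury-dependent toxicity in our line.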